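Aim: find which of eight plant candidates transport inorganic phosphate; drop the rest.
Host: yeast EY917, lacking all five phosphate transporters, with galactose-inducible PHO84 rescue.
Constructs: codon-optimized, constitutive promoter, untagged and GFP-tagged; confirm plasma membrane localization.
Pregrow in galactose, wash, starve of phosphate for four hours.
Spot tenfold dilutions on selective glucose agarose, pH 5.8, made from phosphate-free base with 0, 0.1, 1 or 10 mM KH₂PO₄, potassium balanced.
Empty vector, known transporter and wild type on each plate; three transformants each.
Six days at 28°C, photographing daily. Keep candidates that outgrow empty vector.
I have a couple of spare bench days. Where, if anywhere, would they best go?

Most of the ways to get a false positive are already covered. Glucose shuts off the rescuing PHO84, while leftover protein and stored polyphosphate should support the empty vector just as much as the candidates. Starvation and the zero-phosphate plate help expose that carryover, agarose limits contaminating phosphate, and three transformants guard against a stray suppressor. I wouldn't spend more time there.

The weaker step is dropping the rest. Rescue of this strain works well for yeast's own importers, which operate in their native membrane and bring in enough phosphate to sustain division. A plant protein may transport phosphate and still fall short of that, because it turns over slowly in yeast, lacks a regulatory partner, or burdens the cell when constitutively expressed. Your known transporter proves that the plates work, but it was presumably chosen because it clears that threshold, so it says little about eight unknowns.

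Codon optimization and GFP localization reduce the risk that the protein is absent or misplaced, and the untagged versions cover interference from the tag. Neither establishes activity. Your concentration range is broad, and pH 5.8 is reasonable for proton-coupled uptake, so extra plates would probably add little. Longer incubation would mostly give background growth and suppressors more opportunity. All of those would still require transport to show up as growth, and a mistake here is lasting because you won't revisit a discarded gene.

I would put the two days into a short radiolabeled phosphate uptake assay on the candidates that reach the plasma membrane but fail to rescue. Use glucose-grown, starved cells, allowing time for Pho84 to clear, and take a few early time points at low and high phosphate beside empty vector and the known transporter. Keep any candidate whose uptake rate reproducibly exceeds the vector's, even if its spots never grew. If the control works and a candidate stays at background, drop it from this screen as showing no detectable import in yeast, which leaves open what it does in the plant.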